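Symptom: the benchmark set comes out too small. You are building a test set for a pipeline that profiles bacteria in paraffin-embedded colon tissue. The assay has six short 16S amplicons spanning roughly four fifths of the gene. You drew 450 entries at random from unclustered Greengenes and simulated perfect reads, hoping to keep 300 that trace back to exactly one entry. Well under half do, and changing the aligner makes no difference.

Likely cause: nothing is broken. The database is packed with close relatives, and a single one that differs only at unread positions makes an entry non-unique. A panel like yours singles out around two entries in five, where V4 manages one in five.

Remedy:

1. Remove duplicate sequences and fix a rule for ambiguous bases.
2. Amplify the entire database in silico, allowing two mismatches per primer. Retain only the bases you read, without primers.
3. Group entries that agree in every region, with failure to amplify as its own state.
4. Take p as the fraction of all entries that amplify and have no companion.
5. Draw the smallest N with Np − 2.33√(Np(1−p)) ≥ 300, which gives 99% confidence of enough.

Until you have counted, p = 0.39 suggests about 855 draws, and a cautious 0.35 suggests about 960. These rates rest on one panel and one database, so compare your yield with Np. Always test uniqueness against the full database, since testing within your draw hides most neighbours.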